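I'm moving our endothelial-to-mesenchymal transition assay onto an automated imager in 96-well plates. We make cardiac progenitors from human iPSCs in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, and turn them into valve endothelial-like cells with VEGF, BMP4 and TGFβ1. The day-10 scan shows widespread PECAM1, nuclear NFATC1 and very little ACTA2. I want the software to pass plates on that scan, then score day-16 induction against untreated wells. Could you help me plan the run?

Change the specification medium before you set any imaging thresholds. Cells made with those three factors can pass your scan and then turn mesenchymal without induction, probably because BMP4 and TGFβ1 themselves promote the transition. Your software would subtract a rising baseline and underestimate the response. This can happen by day 16, although some cultures hold for several passages. Rederive your cells unless you have shown that they stay stable.

1. Keep your progenitor stage. On day 4, replate on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for the first day.
2. Feed every other day to day 10 with E6 and 100 ng/mL VEGF. Leave out BMP4, TGFβ1 and FGF2.
3. On day 10, fix reference wells, collect RNA and measure yield by flow cytometry. Expect roughly 85–90% positivity for each of GATA4, PECAM1 and NFATC1. Other progenitor protocols may yield far less.
4. Keep controls in the full 100 ng/mL VEGF until day 16, since stability at lower doses is unknown. In induced wells, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in E6.
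5. Stain spare control wells along the way, then image both day-16 groups with the settings used for the reference wells.

Base acceptance on the endpoint. Controls should still form cobblestones with PECAM1 and nuclear NFATC1, and their RNA should show no marked rise in COL1A1, POSTN, CDH2 or TWIST1 over day 10. Allow for ACTA2 in about one in seven control cells, against about half after induction. These counts cannot distinguish conversion from overgrowth by other cells.

Support for the recipe is limited to one line through day 16, and results elsewhere are mixed, so run this comparison for each line before committing a full set of plates.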